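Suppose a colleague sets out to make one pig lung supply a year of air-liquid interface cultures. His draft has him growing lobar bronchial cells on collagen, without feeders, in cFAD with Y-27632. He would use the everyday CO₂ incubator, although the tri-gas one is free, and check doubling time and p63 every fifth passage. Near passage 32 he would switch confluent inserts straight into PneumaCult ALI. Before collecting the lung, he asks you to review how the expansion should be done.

Growing cells in room air and checking growth and p63 is customary, but those checks can stay normal while the cells lose the ability to sustain an epithelium. By passage 32, his monolayers could form and then disintegrate within about two weeks of airlift. The cause is unknown, and lowering oxygen or supplying Y-27632 at that stage does not save them.

The essential correction is to expand at 2% O₂ from the day of isolation, with 5% CO₂ at 37 °C. He can keep his collagen I, at 10 µg/cm², and his cFAD with 10 µM Y-27632. Growth will be about as fast.

For differentiation, he should move the inserts to ambient oxygen and leave 10 µM Y-27632 in the medium, since monolayers generally develop gaps without it. He should also bank early vials and test the working passage by following attachment and resistance for 21 days, then staining for cilia and mucins. Less mucin than at early passage is expected.

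Approve the draft once it specifies low-oxygen expansion, continued inhibitor and that functional test.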